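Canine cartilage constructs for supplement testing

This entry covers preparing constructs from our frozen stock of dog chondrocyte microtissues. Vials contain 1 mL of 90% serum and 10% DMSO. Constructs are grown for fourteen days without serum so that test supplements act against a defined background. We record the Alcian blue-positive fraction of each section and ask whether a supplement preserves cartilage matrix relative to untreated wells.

The stained area comes from matrix within the microtissues and matrix their surface cells lay down between them. Thawing directly into serum-free medium can kill those cells, presumably by oncotic shock from sudden protein loss. Enduring glycosaminoglycan-poor seams then lower the reading, although most cells survive.

1. Thaw at 37 °C and use warm solutions, to avoid adding a temperature shock.
2. Wash each vial's contents in 10 mL of DMSO-free medium at 90% serum. This withdraws cryoprotectant without withdrawing protein.
3. Soak for five minutes in 50% serum, then five in 10%, so that protein falls gradually.
4. Wash and resuspend in serum-free chondrogenic medium to restore the defined background.
5. Image a sample by confocal live/dead staining beside an ethanol-killed control, because totals hide a dead rim. Replace affected batches where possible.
6. Fuse at 2% oxygen, because room-air levels also produce faint joints.

The supporting evidence is sparse. Before testing supplements, confirm the benefit in dog tissue by comparing day-fourteen sections from this procedure, direct dilution and matched unfrozen stock.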